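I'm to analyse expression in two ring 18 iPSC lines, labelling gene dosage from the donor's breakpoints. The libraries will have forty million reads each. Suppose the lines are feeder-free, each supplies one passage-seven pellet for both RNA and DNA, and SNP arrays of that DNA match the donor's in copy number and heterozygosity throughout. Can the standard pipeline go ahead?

Depth would be most people's concern, but forty million reads is ample for gene-level counts. I'm more interested in the borrowed labels, since a description of starting material goes stale if the material changes before it is used. Rings in iPSCs can shed or duplicate segments, probably after sister chromatid exchange, while every metaphase still shows a ring. Donor breakpoints plus banding therefore can't establish dosage.

To mislead me, though, a change would have to fall between the last copy-number measurement and the RNA harvest. Here there is no such interval. Each array describes the very pellet being sequenced, and it agrees with the donor. I'll use the donor's breakpoints and run the pipeline as written.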